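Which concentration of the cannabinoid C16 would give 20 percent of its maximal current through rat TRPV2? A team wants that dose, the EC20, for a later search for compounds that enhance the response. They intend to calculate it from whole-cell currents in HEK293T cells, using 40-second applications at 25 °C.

First obtain steady currents by heating each cell once, without agonist, from 25 to about 60 °C at 5 °C/s, and then recording at 42 °C.

To see why, write the baseline-subtracted current at concentration c and time t as I(c,t) = S(c) × f(c,t), where f is the fraction of the response completed. The steady current is S(c) = Imax/[1 + (EC50/c)ⁿ], with maximum Imax, midpoint EC50 and slope coefficient n.

For rat TRPV2 in HEK293T cells, preheating greatly enlarges C16 currents, but at 25 °C, f stays well below one for minutes. Early readings preserve the curve's shape only if f is equal at all concentrations, which cannot be assumed. At a plateau, f is one and drops out.

Therefore, confirm plateaus at 10, 30, 60 and 100 µM, subtract the 42 °C baseline, and fit S separately at −100 and +100 mV. Setting S = 0.2 × Imax gives EC20 = EC50 × 0.25^(1/n).

A curve still steep at the 100 µM solubility limit leaves both values unresolved. Otherwise, use the calculated dose on primed cells at 42 °C and the matching voltage.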